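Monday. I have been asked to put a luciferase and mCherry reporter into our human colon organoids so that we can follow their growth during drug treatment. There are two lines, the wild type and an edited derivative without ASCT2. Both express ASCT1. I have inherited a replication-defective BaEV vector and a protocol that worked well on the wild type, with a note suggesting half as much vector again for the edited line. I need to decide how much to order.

What catches my eye is that the edited line leaves BaEV only human ASCT1. That transporter fuses cells well but barely admits vector, so the protocol's success presumably came from ASCT2. Adding 50% cannot cover an effective titre perhaps a thousand times lower. Any envelope can deliver this reporter, so I will order VSV-G for both lines. I know of no organoid data on the gap. Before using any leftover BaEV stock, I would run a dose series on both lines and count mCherry-positive cells against untreated controls.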